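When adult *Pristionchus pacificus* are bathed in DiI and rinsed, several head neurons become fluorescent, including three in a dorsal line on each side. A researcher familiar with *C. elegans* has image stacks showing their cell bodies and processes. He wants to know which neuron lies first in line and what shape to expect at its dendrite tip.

Fluorescence reports uptake, and uptake can evolve. Losing it at one end of a row and gaining it at the other preserves the count while changing every position's identity. Hence the *C. elegans* order, ASK, ADL, ASI, cannot simply be transferred.

Use an independent landmark. Trace the axon that bypasses the amphid commissure and forks after entering the nerve ring laterally. This identifies ADL, here third in line. Counting forward gives ASK, then provisionally ADF. Expect that first cell to end in two cilia on a bulbous base, and check it with *Ppa-odr-7*.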